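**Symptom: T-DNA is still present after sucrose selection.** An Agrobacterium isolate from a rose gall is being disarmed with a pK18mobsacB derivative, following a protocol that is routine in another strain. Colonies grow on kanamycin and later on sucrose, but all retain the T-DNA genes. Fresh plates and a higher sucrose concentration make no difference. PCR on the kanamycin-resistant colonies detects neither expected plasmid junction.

**Likely cause:** The donor is being lost without integrating, which can happen in one strain even when another works well. Sucrose cannot select a second crossover where there was no first. Plate the parent on each antibiotic to expose natural resistance.

**Remedy:** Stop screening and change to a donor that the cells can maintain.

1. Use border-free pVS1 carrying sacB, eforRed, and backbone resistance. Between 1 kb arms flanking the whole T-DNA, insert spectinomycin resistance and sfGFP inside directly repeated FRT sites.
2. Select electroporated cells on 100 µg/mL spectinomycin for three days at 28°C. Resistance at this stage shows only uptake.
3. Grow about eight separate overnight cultures without drugs to permit plasmid loss.
4. Plate on M9 with spectinomycin and 10% sucrose. Restreak green colonies, discarding any that redden, since these retain the backbone.
5. Amplify from outside both arms, excise the cassette with Flp, and cure the Flp plasmid.
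6. Verify the genome, loss of galling, and reporter delivery.

**Limits:** One FRT scar remains. Success rates are unknown, so gauge yours from the first PCRs.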